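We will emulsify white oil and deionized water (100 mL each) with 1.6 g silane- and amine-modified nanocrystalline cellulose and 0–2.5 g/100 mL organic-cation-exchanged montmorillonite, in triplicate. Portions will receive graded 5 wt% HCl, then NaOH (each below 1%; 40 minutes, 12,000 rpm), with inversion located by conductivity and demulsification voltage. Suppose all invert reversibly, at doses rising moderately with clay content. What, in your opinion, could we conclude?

The first comparison is between the reagent supplied and the groups to be switched. A 5 wt% HCl solution is about 1.4 M, so a 1% addition to 200 mL supplies roughly 2.8 mmol. At an assumed 0.5–1 mmol of amine per gram, the cellulose carries roughly 0.8–1.6 mmol. The doses therefore suit protonation and deprotonation of the particles. Proton transfer is fast relative to 40 minutes of mixing, and a few millilitres of added water barely move the water fraction from 50% to 51%.

The clay could also consume reagent, raising the inversion dose without acting at the interface. At 2.5 g, it has roughly 2.5 mmol of exchange capacity, but those sites hold strongly bound organic cations, normally quaternary ammonium ions, which neither titrate nor yield readily to dilute acid. The readily titratable edge sites amount to roughly 0.05 mmol/g, or 0.1–0.25 mmol at the highest loading, depending on whether that loading refers to one phase or the whole emulsion. Explaining a 50% dose rise would take roughly 0.4–0.8 mmol. Uptake could thus contribute, but is unlikely to dominate unless the clay contains appreciable carbonate or a titratable modifier.

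Added electrolyte also raises conductivity, but tens of millimolar salt cannot make a continuous oil phase conduct. A large conductivity jump accompanied by a collapse in demulsification voltage remains good evidence of a change in the continuous phase.

The supported conclusion is that the modified cellulose gives an acid/base-reversible emulsion throughout the tested clay range, with moderately more reagent needed as clay increases and each dose remaining below 1%. The organoclay is therefore compatible with switching at these loadings. Resistance to inversion from clay at the interface or in an oil-phase network is a plausible explanation, although the doses alone do not establish that mechanism.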